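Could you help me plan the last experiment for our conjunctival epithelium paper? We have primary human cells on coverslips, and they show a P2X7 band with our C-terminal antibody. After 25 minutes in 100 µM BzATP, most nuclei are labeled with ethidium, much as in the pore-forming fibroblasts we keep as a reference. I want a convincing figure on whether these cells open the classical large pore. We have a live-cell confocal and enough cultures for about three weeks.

Spend those cultures first on finding out whether a larger dye gets in. Ethidium can label as many cells as it does in your reference even when their permeability is too restricted to count as the classical pore. I would proceed as follows.

1. Split both cell types between ethidium bromide and TO-PRO-3, whose salts are 394 and 671 Da. A pore passing cations up to about 900 Da should let both through. For each dye, include vehicle, BzATP, and BzATP plus a selective P2X7 blocker.

2. On spare coverslips, check that BzATP raises intracellular calcium, that the rise requires calcium in the bath, and that the blocker reduces it.

3. Record a frame every few seconds for your full 25 minutes, holding 37°C and stable pH. Use the 543 nm laser for ethidium, collecting near 605 nm, and the 633 nm laser for TO-PRO-3, collecting near 661 nm.

4. Put each dye's cutoff three standard deviations above its vehicle mean. Leave out cells that are lifting off, as they can stain anyway. Plot the percentage positive and the time of first uptake, because late starters can catch up by the last frame.

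5. Watch the movies for blebs, then measure caspase-3 activation and survival around 20 hours later.

6. Read the fibroblasts first. If they exclude TO-PRO-3, the assay needs repair. Otherwise, blocker-sensitive uptake of both dyes by your cells supports the pore. Ethidium alone means ethidium permeability with no detectable large pore in these conditions. In that case, extend or increase stimulation to see whether TO-PRO-3 enters slowly.

7. If the dyes disagree, use splice-junction PCR and an antibody against the extracellular loop, since yours would miss receptors lacking the C-terminus. Repeat the imaging after stratification, when apical cells may behave differently.

Keep the discussion cautious. The evidence for selective dye entry is limited, truncated receptors have not been shown to cause it, and ethidium's route is unresolved. The dyes also carry different charges, so avoid quoting a pore size.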